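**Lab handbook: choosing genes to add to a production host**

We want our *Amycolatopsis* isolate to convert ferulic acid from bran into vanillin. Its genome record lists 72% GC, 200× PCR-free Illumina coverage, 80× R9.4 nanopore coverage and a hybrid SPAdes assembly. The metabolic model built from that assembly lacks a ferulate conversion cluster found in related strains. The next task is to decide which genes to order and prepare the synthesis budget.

The model rests on a 72% GC genome assembled from a short-read graph. Such assemblies can omit entire clusters despite deep sequencing, so we might buy genes the host already has.

1. Reassemble from the nanopore reads alone with Canu before ordering. This is the decisive step, because it can recover regions the Illumina graph lacks.
2. Polish with short reads in Pilon, since indels make intact enzymes look broken. Distrust frameshifts where no short reads map uniquely.
3. Align the old and new assemblies, ignoring contaminants and duplicated ends. Labs report mixed results, so only this comparison shows whether ours lost sequence.
4. Annotate both and match clusters by nucleotide alignment, because frameshifts can defeat protein searches.
5. Map raw long reads to a relative carrying the ferulate cluster. Coverage throughout indicates that our host has it, whatever the assemblies show.
6. Rebuild the model, since recovered regions might also encode enzymes that consume vanillin. Budget for a gene as missing only when both the long-read assembly and raw reads support that.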